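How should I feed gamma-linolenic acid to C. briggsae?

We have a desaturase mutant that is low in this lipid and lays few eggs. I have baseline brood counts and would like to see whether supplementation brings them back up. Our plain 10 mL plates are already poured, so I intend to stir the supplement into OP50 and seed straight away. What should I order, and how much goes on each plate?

Most people would reach for the free acid, or the sodium salt because it dissolves easily. For your feeding route, order methyl gamma-linolenate instead. In C. elegans, a free fatty acid added at seeding can fail at a dose where its methyl ester rescues, possibly because the ester crosses membranes better. The salt becomes the same species as the acid in buffer, so it probably shares the risk. Unchanged broods could then lead you to dismiss the right lipid.

Make a 100 mM stock of high-purity ester in ethanol and freeze it under inert gas. Try 50 µM first, counting the whole agar volume. That means 5 µL of stock in each plate's portion of OP50, added immediately before seeding. Controls get 5 µL of ethanol.

The evidence for the ester is narrow, and I am extrapolating to your species and lipid. You can check by running the free acid alongside at equal concentration. If broods stay small, titrate the dose and measure the lipid or its products in washed worms before accepting the negative.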